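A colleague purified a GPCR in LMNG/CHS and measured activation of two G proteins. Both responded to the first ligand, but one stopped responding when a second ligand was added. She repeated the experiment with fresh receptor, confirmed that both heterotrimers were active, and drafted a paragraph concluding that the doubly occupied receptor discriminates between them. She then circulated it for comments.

Repeating the assay and checking the reagents is the customary defense of a negative result, but every one of these checks took place in detergent. Micelles, including those containing CHS, can reproducibly abolish one response while preserving the others.

The draft needs a matched experiment in lipid. She should move some of her preparation into bicelles, such as 12% DMPC:CHAPSO at 2.8:1, and assay both partners without ligand, with each ligand and with the pair. Ligands should be saturating and the temperature comfortably within the receptor's stable range. Dunnett's test should use ligand-free bicelles as the reference. Cell assays should then include the pair and the full-length receptor.

Her interpretation gains support if the loss survives both tests, as it may, since the limited evidence does not make all selectivity in detergent artificial. If lipid restores activation, she should call the loss environment-dependent. For now she can write, "With both ligands, activation of this G protein was undetectable in LMNG/CHS. This may reflect the absence of a bilayer and requires testing in lipid."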